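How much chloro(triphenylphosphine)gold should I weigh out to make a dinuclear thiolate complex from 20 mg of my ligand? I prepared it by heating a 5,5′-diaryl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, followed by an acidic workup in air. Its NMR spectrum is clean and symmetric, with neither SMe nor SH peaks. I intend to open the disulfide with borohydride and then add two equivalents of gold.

Hold off on weighing the gold. Those conditions can remove one sulfur and leave a dibenzothiophene, which fits your spectrum but cannot give a dithiolate with borohydride. Precedent is sparse, so check by soft-ionization accurate mass. The disulfide lies 30.047 below your precursor, the dithiol 28.031 below, and the dibenzothiophene 62.019 below. Meanwhile, look for a narrow, strongly deshielded bay-proton doublet as an early warning. If both sulfurs remain, calculate two equivalents from the confirmed formula. Otherwise, try a cooler or shorter demethylation and count the sulfurs again.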